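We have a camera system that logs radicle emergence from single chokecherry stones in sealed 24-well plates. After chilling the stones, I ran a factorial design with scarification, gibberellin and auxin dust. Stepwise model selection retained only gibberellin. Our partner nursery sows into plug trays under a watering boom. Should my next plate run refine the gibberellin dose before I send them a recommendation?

Make the next run in their trays, and restore the factors your model discarded. Sealed wells retain chemicals that a boom may rinse away, so gibberellin alone could fail there while the combination succeeds. More plates cannot reveal that reversal, and only trays will show whether it affects chokecherry.

Compare untreated stones, each factor singly, scarification plus gibberellin, and all three, using about 70 equally chilled stones apiece. Scarify before soaking, and dust afterward. Recommend the treatment with the best live seedling fraction after two months or more of routine watering.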